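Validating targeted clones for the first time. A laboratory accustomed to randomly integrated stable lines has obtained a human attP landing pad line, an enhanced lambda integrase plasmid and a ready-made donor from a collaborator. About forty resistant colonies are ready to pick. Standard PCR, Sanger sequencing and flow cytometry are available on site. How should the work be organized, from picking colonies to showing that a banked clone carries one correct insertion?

Pick about 24 isolated colonies, screen by PCR and bank the best three. Unlike random integrants, correct clones should express similarly, so don't favor the brightest. First get the collaborator's maps, assemble the expected integrated sequence and confirm that the line carries one pad.

If the donor carries both attB and attL, draw it opened at attL, since the enhanced integrase IntC3 tends to use that site and insert the whole plasmid, leaving attP and attL junctions. This preference may differ in your system, so also screen for insertion through attB and of a backbone-free circle.

Pick into 96-well plates, then split for growth, DNA and a frozen backup. Pool the leftover colonies to test your primers and provide a likely positive control.

Amplify both junctions, each with one primer outside the donor and one inside, aiming for 400 to 800 bp. Include parental DNA, donor plasmid and water controls. Keep clones that give both junctions and have lost the empty pad product, then Sanger sequence the junctions and cassette. A persistent empty pad band suggests a mixed colony. By flow, look for one narrow expression peak.

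Junctions cannot exclude extra copies, so send finalists for digital PCR of the donor against a reference of known copy number in that line. Calibrated qPCR or a Southern blot also works. Backbone PCR only reveals stray copies if your verified insertion excludes the backbone, since a single attP site normally takes up the whole plasmid.

Reclone finalists at 0.5 cells per well, test for mycoplasma and freeze ten vials each. Finally, thaw one, repeat the PCRs and check that expression holds for three to four weeks without selection.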